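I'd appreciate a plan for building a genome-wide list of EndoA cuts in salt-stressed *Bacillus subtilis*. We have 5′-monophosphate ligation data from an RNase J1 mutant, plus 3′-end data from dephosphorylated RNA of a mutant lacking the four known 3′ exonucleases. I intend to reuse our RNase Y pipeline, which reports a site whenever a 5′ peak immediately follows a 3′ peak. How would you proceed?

Unlike RNase Y, EndoA leaves a 5′-hydroxyl. Your J1 mutant library sees that fragment only after an unidentified activity has removed two nucleotides to expose a monophosphate, so requiring adjacent peaks will discard real sites.

For each 3′ end at n, search at n + 3 in the direction of transcription, expecting little at n + 1. Treat nearby peaks farther downstream as possible continued trimming. Record the cut between n and n + 1, check for EndoA's motif, and confirm that kinase treatment recovers n + 1.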